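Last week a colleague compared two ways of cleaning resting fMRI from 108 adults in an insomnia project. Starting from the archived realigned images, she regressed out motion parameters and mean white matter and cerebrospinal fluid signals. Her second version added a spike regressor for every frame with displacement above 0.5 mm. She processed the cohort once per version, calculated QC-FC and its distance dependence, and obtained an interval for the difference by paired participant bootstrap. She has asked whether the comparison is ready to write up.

The design is sound. The point to check in a benchmark like this is whether identical inputs could yield different cleaned images. That happens with ICA-AROMA, whose random starting point alters which components are removed, and the effect grows when DiCER then fits regressors to the residuals. In that case a reviewer should request about ten repetitions from the ICA onward, with the mean and range, because resampling participants cannot expose variation between runs.

Neither of her versions has such a step. The motion estimates and tissue averages come from fixed files, and a fixed displacement threshold always flags the same frames. Ten executions would give ten copies of the same connectivity matrices, so one execution per version is sufficient.

The remaining uncertainty concerns who was sampled, and her paired bootstrap addresses it. She should write up the comparison as planned, giving signed mean and median absolute QC-FC, the interval for the difference, and distance dependence. As usual, a measure of preserved signal should accompany the motion scores.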